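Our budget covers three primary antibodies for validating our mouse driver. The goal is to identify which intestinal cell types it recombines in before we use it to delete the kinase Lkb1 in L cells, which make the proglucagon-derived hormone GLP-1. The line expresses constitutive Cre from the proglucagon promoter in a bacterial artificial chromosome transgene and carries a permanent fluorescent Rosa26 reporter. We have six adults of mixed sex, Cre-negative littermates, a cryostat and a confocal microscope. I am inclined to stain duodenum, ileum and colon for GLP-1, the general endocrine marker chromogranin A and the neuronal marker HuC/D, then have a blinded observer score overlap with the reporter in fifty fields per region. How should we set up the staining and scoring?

Constitutive Cre with a permanent reporter marks every cell whose ancestors ever expressed the transgene, and those same lineages stand to lose Lkb1. Some labeled endocrine cells will probably lack GLP-1 because endocrine lineages overlap, but chromogranin A should identify most of them. Pancreatic alpha cells and brainstem neurons also express proglucagon. That matters for later metabolic phenotypes, though it doesn't change this intestinal panel.

The artificial chromosome gives me more pause, because it brings a long stretch of flanking DNA. Proglucagon lies next to Fap, a gene expressed in fibroblasts and embryonic mesenchyme. I don't know this construct's boundaries, but neighboring regulatory elements, or the insertion site, could briefly drive Cre in mesenchymal precursors. Their descendants would be negative for all three proposed markers, and thin myofibroblasts pressed against the epithelium could be dismissed as background.

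Would a few such cells matter? Lkb1 loss in gut mesenchyme is sufficient to cause hamartomatous polyps, particularly around the stomach and pylorus. A small recombined population could therefore expand and cause obstruction and weight loss that would be blamed on L cells. I can't say that stromal recombination is likely, but it is plausible and consequential enough to deserve an antibody. HuC/D is the easiest to give up, since reporter-filled neurons can be provisionally recognized by their ganglionic position and processes.

I would stain for GLP-1, chromogranin A and alpha-smooth muscle actin, using a directly conjugated actin antibody and native reporter fluorescence in lightly fixed cryosections. Sample all three regions in all six mice, starting the duodenum at the pylorus, and set thresholds on Cre-negative littermates. Have the blinded observer score fifty systematically spaced fields covering the full wall thickness, classifying every reporter-positive cell by location and marker, including cells negative for all three. Report both the fraction of L cells labeled and the identities of labeled cells per mouse. If stromal labeling is reproducible, switch drivers before deleting Lkb1.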